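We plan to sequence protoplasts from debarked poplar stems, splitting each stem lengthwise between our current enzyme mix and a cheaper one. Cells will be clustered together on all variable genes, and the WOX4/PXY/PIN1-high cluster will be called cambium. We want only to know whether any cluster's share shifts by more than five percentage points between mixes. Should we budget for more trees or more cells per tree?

Differences between trees would be the usual worry, but each of your stems supplies both treatments. More interesting is the naming of a population from three genes, which misleads when other cells share them and a conclusion rests on the name. A zebrafish pacemaker reporter, for instance, also lights up the heart's covering, suggesting pacemaker tissue in mutants that lack it. Your "cambium" could similarly be ray parenchyma. Laboratories disagree, so anyone drawing developmental arrows should check.

You, however, ask only whether any cluster shifts. Renaming one changes neither its membership nor its proportion, so annotate as planned.

Favour more trees, since they are your replicates. A few thousand cells per sample makes counting error small beside five points. Start with perhaps four split stems, and use the spread of their paired differences to set the final number.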